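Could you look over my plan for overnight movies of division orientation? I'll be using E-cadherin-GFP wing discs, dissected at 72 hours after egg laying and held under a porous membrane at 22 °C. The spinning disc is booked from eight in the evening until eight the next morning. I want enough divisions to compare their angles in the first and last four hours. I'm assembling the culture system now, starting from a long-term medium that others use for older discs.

Your comparison needs discs that are still dividing towards morning, and with tissue this young I would go beyond the borrowed recipe. Put adenosine deaminase in it from the first night. Experience at the bench favours it for long cultures at this age, although exactly what it improves has not been pinned down.

Use 8.3 ng/ml, made by adding 41.5 µl of freshly diluted 10 µg/ml enzyme to 50 ml of medium. Keep a record of the lot and specific activity. There is no need to buy methoprene, which added nothing obvious in this setting.

Count divisions per hour as well as measuring their angles, since a respectable total can hide nearly empty final hours. If divisions peter out, hold off on concluding that the discs have reached a natural pause. Run siblings with enzyme and with vehicle on two nights, all from one batch of medium, and compare mitoses in hours 8–12. Continue with the enzyme if it does better. If both sets fade, review its activity and dose, then your dissection, mount, illumination and base medium. Compare early and late angles in movies where division carries on throughout.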